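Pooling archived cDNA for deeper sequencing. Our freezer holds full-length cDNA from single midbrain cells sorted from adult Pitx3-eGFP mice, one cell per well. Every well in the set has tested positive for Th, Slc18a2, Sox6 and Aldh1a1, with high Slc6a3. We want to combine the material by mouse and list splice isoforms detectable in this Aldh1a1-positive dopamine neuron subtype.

1. Use all the wells in the set. Pooling causes trouble when GFP is the only evidence of identity, because Pitx3 also labels Dat-low neurons, many of them non-dopaminergic, which can dominate an adult sort. Here every cell already has a record of dopamine machinery and high Slc6a3 (Dat), so those neurons are absent. Listing isoforms within one subtype also makes no claim about its abundance in tissue. Go ahead without another reporter or section counts.

2. Check cDNA concentration and fragment size, because degraded material hides splice junctions far from the transcript's end.

3. Combine equal cDNA masses from each mouse's wells, so that a few strongly amplified cells do not supply most of the reads. Save some of each well for confirmation.

4. Prepare one indexed library per mouse and sequence them together, which preserves biological replication and limits batch differences.

5. Use a splice-aware aligner and list isoforms supported in several animals, since amplification can create artefacts. Label the list with the subtype's defining markers.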